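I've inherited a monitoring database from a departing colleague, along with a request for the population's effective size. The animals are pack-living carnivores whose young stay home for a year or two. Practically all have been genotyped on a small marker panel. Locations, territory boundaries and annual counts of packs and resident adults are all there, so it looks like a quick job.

Above all, I must limit removal of first-degree relatives to pairs within about one territory width before running COLONY. My instinct says that casting wider would leave fewer siblings and lift Ne, but with coverage this complete it can sink the estimate by around two fifths. That rests on slim evidence from wolves, so I'll bracket my distance with narrower and wider runs and note each sample size. Then I'll judge them against demographic Ne. For European wolves, the pack tally is a fair approximation, while any other species needs its own benchmark.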